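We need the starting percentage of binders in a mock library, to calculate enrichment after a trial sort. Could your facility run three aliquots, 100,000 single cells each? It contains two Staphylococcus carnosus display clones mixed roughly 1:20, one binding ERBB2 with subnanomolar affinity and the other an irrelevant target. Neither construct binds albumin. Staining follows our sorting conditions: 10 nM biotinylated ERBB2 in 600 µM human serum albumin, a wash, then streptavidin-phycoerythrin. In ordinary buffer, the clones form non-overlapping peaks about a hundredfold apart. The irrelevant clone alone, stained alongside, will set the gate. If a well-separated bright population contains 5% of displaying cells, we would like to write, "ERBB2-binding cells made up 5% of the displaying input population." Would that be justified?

I need to know whether the bright fraction would count the binders faithfully under these conditions. The clean separation was seen in ordinary buffer, and 600 µM albumin is about 40 mg/mL, a 60,000-fold excess over ERBB2. Even weak albumin binding could compete at that level, but neither construct binds it. Albumin might carry some free biotin, though the wash comes before the streptavidin. It could also shift the background, which the irrelevant clone stained alongside will capture. Any interference strong enough to hide binders should erode the hundredfold gap, and the claim is only to be made if the bright population stays well separated.

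Could binders go unlabelled for other reasons? With subnanomolar affinity, 10 nM ERBB2 should give over 90% occupancy at equilibrium. Some depletion or dissociation would dim the clone as a whole, but even a fivefold loss would leave it about twentyfold above the negatives, with the count essentially unchanged.

Staphylococci can clump, and a mixed clump would read as bright. The request is for single cells, though, and substantial mixed clumping would push the result above the roughly 4.8% expected from a 1:20 mix. Counting error is small too. About 5,000 bright events in 100,000 gives a standard error of 0.07 percentage points, and three aliquots will show the handling variation for this one mixture, which is all the sentence describes.

That leaves the denominator. A sizeable non-displaying fraction of the binding clone would have overlapped the negative peak in buffer, and there was no overlap. ERBB2 staining alone cannot tell me whether every irrelevant cell displays, so I take "displaying" to mean the population as they gate it, here the two display clones. That serves for enrichment, which compares the same population before and after sorting. The sentence also claims nothing about affinity or recovery, only the frequency of cells that bind under the sorting conditions.

I would run the three aliquots as planned. If a well-separated bright population contains 5% of displaying cells, the proposed sentence is justified.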